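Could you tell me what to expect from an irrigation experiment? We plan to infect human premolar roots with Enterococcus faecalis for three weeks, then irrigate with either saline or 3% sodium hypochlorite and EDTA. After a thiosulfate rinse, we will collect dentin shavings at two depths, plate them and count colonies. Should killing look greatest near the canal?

Yes, it probably will. You are measuring bacteria within a porous, chemically eroded solid, and such materials can hold substances that everyone assumes will wash through. Drained sand beneath a soil column, for instance, holds the pollutant PFOS at air-water interfaces and makes leaching read low.

In dentin, the concern is stain. After hypochlorite, especially with EDTA, even bacteria-free dentin can turn red with SYTO 9/propidium iodide, probably by retaining dye. The colour fades with depth and imitates killing.

That error requires a fluorescence readout, however, and yours is growth on agar. Damaged dentin cannot form a colony. Go ahead as planned, compare each depth with its saline counterpart, and read a larger drop near the canal as a larger loss of culturable bacteria.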